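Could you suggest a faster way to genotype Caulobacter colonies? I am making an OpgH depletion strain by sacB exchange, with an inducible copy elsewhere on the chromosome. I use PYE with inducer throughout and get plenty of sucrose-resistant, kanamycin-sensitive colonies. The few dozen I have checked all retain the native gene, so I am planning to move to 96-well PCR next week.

Change the medium before you scale up. Start again in M2G with inducer, and use it for recovery, integrant selection, outgrowth, counterselection and patching. Allow three to five days per plating at 30°C, then test about 24 colonies with primers outside the arms.

PYE can yield almost no deletions, so extra PCR will probably just find more wild type. Its low osmolarity is the likely, though unproven, reason. Your finished strain should grow normally in PYE with inducer, but go back to M2G whenever you add a construct.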